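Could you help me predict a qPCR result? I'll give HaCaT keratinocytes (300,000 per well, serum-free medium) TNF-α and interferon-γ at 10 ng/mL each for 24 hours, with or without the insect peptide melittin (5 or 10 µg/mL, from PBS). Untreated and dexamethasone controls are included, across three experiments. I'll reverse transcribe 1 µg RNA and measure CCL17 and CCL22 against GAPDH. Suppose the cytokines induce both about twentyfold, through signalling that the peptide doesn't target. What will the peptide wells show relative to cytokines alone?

Since the peptide does not target the inducing pathway, the simple prediction is unchanged twentyfold induction. If the experiment instead gave apparent suppression with good untreated and dexamethasone controls, the unchecked step would be cell survival, because neither control contains melittin.

Melittin forms membrane pores. At about 2.85 kDa, these doses are roughly 1.8 and 3.5 µM, within the range that lyses cultured mammalian cells. There is also no serum to bind it during the 24 hours. Substantial damage is therefore likely, especially at the higher dose.

Equal RNA input and GAPDH normalisation would compensate for simple cell loss if the survivors were healthy. They cannot correct for injured cells that fail to sustain induced transcription, or for degraded RNA. Loading 1 µg could even conceal a collapse in yield.

The peptide wells will most likely show detachment and low RNA yield, with reduced or erratic CCL17 and CCL22 values, and 10 µg/mL may leave too little RNA to assay. Any fall would not demonstrate anti-inflammatory action. First titrate roughly 0.1–2 µg/mL in the same cytokine-containing, serum-free medium, checking LDH release and viable cell counts. At nontoxic doses, both transcripts should remain near cytokine-only levels.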